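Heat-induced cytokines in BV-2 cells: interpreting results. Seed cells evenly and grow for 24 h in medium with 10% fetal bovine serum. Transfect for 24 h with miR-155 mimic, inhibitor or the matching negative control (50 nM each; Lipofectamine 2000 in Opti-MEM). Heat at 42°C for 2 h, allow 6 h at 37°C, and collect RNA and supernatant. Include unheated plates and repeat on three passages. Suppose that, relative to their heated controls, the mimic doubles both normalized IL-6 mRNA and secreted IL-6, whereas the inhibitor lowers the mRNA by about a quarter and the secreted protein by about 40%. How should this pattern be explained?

I see the two manipulations moving IL-6 in opposite directions, with RNA and protein agreeing in each case. That fits what miR-155 does in myeloid cells, where it represses brakes on inflammatory signalling such as SOCS1 and SHIP1.

Could transfection toxicity produce the same pattern? Lipofectamine can stress BV-2 cells, and fewer cells would secrete less IL-6. However, each oligonucleotide is compared with a matching control given the same lipid, dose and heat, so any toxicity would have to be sequence-specific. Cell loss alone would not lower normalized mRNA, nor would it double both readouts with the mimic. I would need the mimic to injure cells in a way that induces IL-6 and the inhibitor to injure them in a way that suppresses it, which is much less likely than regulation by miR-155.

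I also wonder whether the inhibitor's larger effect on protein needs its own explanation. The remaining fractions are 0.75 and 0.60, so about 20% fewer cells could account for the gap, but the mRNA decrease would still stand. The RNA is also a snapshot at six hours, whereas secreted protein accumulates throughout recovery, so a gap this small is unremarkable and does not establish translational control. The inhibitor's weaker effect overall is reasonable too, since it can only neutralize the endogenous miRNA, while the mimic supplies a large excess.

I would conclude that miR-155 positively regulates IL-6 in heated BV-2 cells: extra miR-155 raises expression and secretion, and endogenous miR-155 supports part of the normal output. The effect is most likely indirect, through repression of negative regulators, although these data do not identify the target. I would use the unheated plates to tell whether miR-155 amplifies the heat response specifically or raises IL-6 at both temperatures.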